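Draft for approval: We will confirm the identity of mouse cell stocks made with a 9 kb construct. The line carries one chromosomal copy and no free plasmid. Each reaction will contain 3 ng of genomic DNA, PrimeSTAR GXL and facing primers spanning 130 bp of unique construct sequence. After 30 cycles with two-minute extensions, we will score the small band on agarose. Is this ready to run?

Comments: Closely spaced facing primers can define a second product if a strand, continuing onward, meets their sites again. With GXL on a free 9 kb plasmid, this yields the whole circle plus 130 bp, including internal copies of both sites, despite competition from the short amplicon.

That route requires a circle or a tandem repeat. This line has a single integrated copy, so a strand passing the opposite site runs on towards flanking chromosome and never encounters it again. Only the short product is expected, and the draft can go ahead.

1. Set up the reactions as written, with the usual positive, parental and water controls.
2. Run them on 2% agarose beside a 100 bp ladder.
3. Score a 130 bp band as positive.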